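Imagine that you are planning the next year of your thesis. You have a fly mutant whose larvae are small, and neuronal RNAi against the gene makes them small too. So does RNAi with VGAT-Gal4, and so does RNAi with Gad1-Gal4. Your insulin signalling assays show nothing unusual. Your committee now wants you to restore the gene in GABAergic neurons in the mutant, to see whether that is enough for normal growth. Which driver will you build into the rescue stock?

You can't choose yet, because you don't know that those drivers found the same neurons. In larvae, the usual lines have different patterns, and each only partly matches GABA staining. Above all, VGAT-Gal4 includes the insulin-producing cells, or IPCs, and Gad1-Gal4 doesn't. Those fourteen neurons regulate growth. You might rescue your mutant through them and give GABA the credit.

What about your normal insulin assays? IPCs appear to have ways of influencing size without insulin-like peptides, so they remain suspects. Nor will the standard Gal80 controls help. IPCs are neurons in the brain, so pan-neuronal Gal80 should suppress their phenotype and tsh-Gal80 should leave it alone.

Start by looking. Put a reporter under each driver and stain for Ilp2 and GABA, including when the larvae first fall behind. Second, run the knockdown with Ilp2-Gal4 beside the others, weighing males and females apart. Small larvae point to IPCs, allowing for some weak nerve cord expression.

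Third, and most important, take the IPCs out of the pattern. Build larvae carrying VGAT-Gal4, your RNAi, Ilp2-LexA and LexAop-Gal80. Measure the deficit against matched controls with and without that subtraction. If it disappears, IPCs are implicated. If it shrinks, suspect several sites. If it stays, look elsewhere.

Fourth, stain to show that your protein really is back in the IPCs. Roughly one larva in five may be incompletely protected, which can look like a second site. Besides, we are extending a technique from Ilp2-Gal4, on functional evidence from a single gene.

Fifth, if Ilp2-Gal4 and Gad1-Gal4 each do part of the job, use them together. A larger deficit nearing the pan-neuronal one suggests that they add up, and your rescue may need both.

Now build your stock, and name the cells by their driver. Save "GABAergic" until an intersectional experiment, backed by GABA staining, supports it.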